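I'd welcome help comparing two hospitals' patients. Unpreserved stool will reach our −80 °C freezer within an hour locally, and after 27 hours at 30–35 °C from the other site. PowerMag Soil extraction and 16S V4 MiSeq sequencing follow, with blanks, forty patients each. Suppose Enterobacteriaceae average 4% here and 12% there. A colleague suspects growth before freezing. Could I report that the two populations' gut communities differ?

Your sequencing measures each taxon's share of the 16S copies in the tube at freezing, and it cannot tell whether those copies were made in the patient or in transit. Had the stool been refrigerated, I would expect little change over a day. However, 27 hours at 30–35 °C is an incubation. Enterobacteriaceae grow quickly at that temperature and benefit from air exposure, while many of the dominant anaerobes stall or die.

Going from 4% to 12% requires only about a 3.3-fold increase relative to everything else, which is less than two doublings. Even allowing for the nutrient limitation and acidification of stool, that is well within reach. If the two populations were identical, you could therefore see just this result. Forty patients per site won't help, because handling is completely confounded with hospital, and the blanks will stay clean because the organisms come from the stool itself.

A real difference remains possible, for example from antibiotic use, but these data cannot separate it from growth. Removing Enterobacteriaceae computationally would not fully rescue the comparison either, since other taxa also shift in warm stool and you would discard any true difference in that family.

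So no, you couldn't report that the gut communities differ. Your colleague's explanation could account for the whole gap, and I would treat it as the leading one. If collection is still ahead, either freeze within an hour at both sites and ship on dry ice, or use the same validated stabiliser at collection in both hospitals. If the samples already exist, homogenise and split perhaps ten to fifteen fresh local stools, freezing one portion promptly and holding the other for 27 hours at 30–35 °C. That will size the artefact, but a claim about the populations should rest on new samples with matched handling.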